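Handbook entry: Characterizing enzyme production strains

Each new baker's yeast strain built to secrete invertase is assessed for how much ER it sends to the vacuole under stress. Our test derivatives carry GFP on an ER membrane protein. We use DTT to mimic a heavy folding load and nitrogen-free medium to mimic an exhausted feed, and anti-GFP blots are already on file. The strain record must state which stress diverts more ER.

1. Do not rank from the blots. DTT can inhibit the vacuolar proteases that free GFP, potentially inverting the result.
2. Image untreated, 10 mM DTT and nitrogen-free cultures at 12 hours with a vacuole lumen marker, because uncleaved GFP still fluoresces.
3. Rank by background-corrected vacuolar GFP / whole-cell GFP, minus the untreated ratio, because this estimates arrival without requiring digestion.
4. Confirm close calls by electron microscopy, since the ratio is pH-sensitive and unvalidated.
5. Skip autophagosome counts, since DTT-induced ER whorls enter this yeast's vacuoles directly.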